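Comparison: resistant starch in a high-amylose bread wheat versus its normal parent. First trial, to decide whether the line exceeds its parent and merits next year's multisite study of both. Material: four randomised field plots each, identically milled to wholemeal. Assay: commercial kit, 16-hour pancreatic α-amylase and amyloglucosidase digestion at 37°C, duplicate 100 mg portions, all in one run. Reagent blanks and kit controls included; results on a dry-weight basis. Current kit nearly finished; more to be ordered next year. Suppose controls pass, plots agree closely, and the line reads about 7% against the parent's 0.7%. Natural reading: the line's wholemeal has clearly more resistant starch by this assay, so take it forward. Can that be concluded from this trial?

Your reading depends on the final glucose coming from starch that survived digestion, so it is worth considering what else could end up there. Free sugars and glucose from digestible starch leave in the supernatant and alcohol washes before the pellet is dissolved. Poor washing could inflate a result, and lost pellet could lower one, but neither plausibly produces a tenfold difference that follows genotype across four plots each, in duplicate, with the kit controls passing in the same run.

High-amylose starch can be harder to dissolve from the pellet, but incomplete recovery would understate your line's advantage. At the colour step, 7% of a 100 mg portion is about 7 mg of starch, an ordinary amount for this type of kit, and any saturation would again narrow the gap.

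The grains might break differently despite identical milling, and particle size affects digestion. That would still be a property of the line's wholemeal under the same process, which is what you are comparing. Moisture is covered by the dry-weight basis, and field position by the randomised, closely agreeing plots. Baking would gelatinise the granules and could change both values considerably, but your conclusion concerns wholemeal by this assay and makes no claim about bread.

Next year's kit may come from a lot with slightly different enzyme activity. That cannot affect this comparison, made in one run, and the multisite study includes both line and parent, so it will have its own comparison. Whether the advantage holds in other environments is what that study is there to find out.

With those results, you can conclude that the line's wholemeal has clearly more resistant starch than its parent's by this assay. Take it forward as planned.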